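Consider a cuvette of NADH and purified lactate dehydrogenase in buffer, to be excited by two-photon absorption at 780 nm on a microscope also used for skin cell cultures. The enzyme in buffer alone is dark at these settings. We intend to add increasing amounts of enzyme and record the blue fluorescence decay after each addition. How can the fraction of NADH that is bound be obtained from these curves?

A population of excited molecules with lifetime τ emits in proportion to exp(−t/τ). Free NADH decays in about 0.4 ns, and binding slows the decay. Since light from independent populations adds, the signal is approximately

I(t) = a₁exp(−t/τ₁) + a₂exp(−t/τ₂),

convolved with the instrument response.

Equating these terms with free and bound NADH requires that nothing else contributes. That premise becomes unsafe in keratinocytes, where mean lifetime lengthens with excitation wavelength, probably because keratin adds to the slow term. Here the components are purified and the enzyme blank is dark. NADH is the only emitter, so the assignment holds at 780 nm.

At time zero, each amplitude is proportional to the concentration of its species multiplied by its initial detected signal per molecule. If q is that signal for bound NADH relative to free, then

bound/free = a₂/(q·a₁),

and the bound fraction is a₂/(q·a₁ + a₂).

Obtain q from equal NADH concentrations with saturating enzyme and with none. Then fit each decay in the ordinary way and plot the bound fraction against enzyme concentration.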